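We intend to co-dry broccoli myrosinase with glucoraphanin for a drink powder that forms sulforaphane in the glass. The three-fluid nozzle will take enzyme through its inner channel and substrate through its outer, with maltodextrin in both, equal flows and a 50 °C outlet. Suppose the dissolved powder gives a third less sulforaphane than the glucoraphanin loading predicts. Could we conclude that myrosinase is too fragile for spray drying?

Your measurement comes at the end of a process in which enzyme and substrate have already shared water. Whenever that happens, missing product can mean either a disabled catalyst or a reactant used up too soon. The second is especially plausible with the catalyst at the droplet's centre, which is slow to dry and accessible to small diffusing molecules.

Glucoraphanin might reach perfectly healthy myrosinase there, and the sulforaphane formed might degrade before your assay. You would then abandon the process for killing an enzyme that had actually been working. In garlic's alliinase system, feeding enzyme inside lowers yield by more than a fifth, probably through premature conversion. Whether broccoli's system behaves likewise needs testing, but your result alone would not establish fragility.

First compare the powder with a blend of separately dried ingredients at the same loadings, since conversion may fall short of theory anyway. Then split a dissolved sample and add fresh myrosinase to half. If yield recovers, active enzyme was limiting. If it stays below the blend, substrate was already lost, which directs attention to the channels or to damp storage.

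I would also make glucoraphanin inside, myrosinase outside your starting design, and keep the present layout as its comparison, with identical settings and sealed, dry storage. Better yield with enzyme outside, together with no rescue of the enzyme-inside powder, would support early reaction and justify keeping myrosinase in the outer channel.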